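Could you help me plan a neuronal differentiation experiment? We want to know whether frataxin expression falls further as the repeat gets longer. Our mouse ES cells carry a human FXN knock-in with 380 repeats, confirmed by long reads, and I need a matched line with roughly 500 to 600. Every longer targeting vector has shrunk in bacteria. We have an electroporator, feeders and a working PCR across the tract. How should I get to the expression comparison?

First lengthen the integrated tract with one adjacent double-strand break from wild-type Cas9. A nickase is tempting because it spares the flanks, but its success at C9orf72 may not carry over, and you could get no expansions.

1. Choose a guide in unique sequence about 15 bp from the repeat, trying each side separately if possible.
2. Precomplex 120 pmol of Cas9 with 230 pmol of guide and electroporate two million cells, without donor or selection.
3. Plate on feeders, move to gelatin after two days, and pick 200–300 colonies on day ten. Subclone untreated cells too.
4. Run your PCR beside parental DNA. Expect mostly unchanged tracts, with a few percent gaining roughly 100–240 repeats. A missing band may mean a lost primer site.
5. Check length, purity, mosaicism and both flanks with long reads.

Differentiate expanded clones alongside cut but unexpanded siblings, since cut-site indels are common and might themselves alter expression.

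The evidence is thin and other labs report mixed results, so check your first plate's yield before scheduling differentiations.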